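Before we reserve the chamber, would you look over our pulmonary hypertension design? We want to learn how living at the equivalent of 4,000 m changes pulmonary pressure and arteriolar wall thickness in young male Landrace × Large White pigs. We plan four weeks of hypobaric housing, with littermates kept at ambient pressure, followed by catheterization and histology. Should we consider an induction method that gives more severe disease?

Your chamber is the right tool. I would suggest something else if you were modeling severe hypertension from blocked proximal arteries. For that purpose, in 25–30 kg intact males of this cross, long strands of silk suture given in three weekly embolizations are sufficient, and mean pulmonary pressure stands near 50 mmHg four weeks later.

You are asking what altitude does, so low oxygen is the exposure itself. Arterial plugs cannot substitute for it, however high they push the pressure. Silk also provokes a foreign-body reaction, and even the lobe left unembolized becomes inflamed, which would confuse your wall measurements. If altitude produces a smaller rise in pressure, that is simply the answer to your question.

Randomize within litters, lower the chamber pressure gradually, and match temperature, feed and handling between groups. Catheterize under defined oxygen and carbon dioxide conditions, because both affect pulmonary tone. Fix all lungs at the same inflation pressure, and have the arterioles measured by someone blind to group. Reserve the chamber for the four weeks as planned.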